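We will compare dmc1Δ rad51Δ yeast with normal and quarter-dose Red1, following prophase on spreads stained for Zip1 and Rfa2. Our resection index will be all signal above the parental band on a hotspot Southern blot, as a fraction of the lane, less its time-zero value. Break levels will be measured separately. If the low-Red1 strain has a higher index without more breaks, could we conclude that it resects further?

Review: A pooled signal is being named after one process, which would inflate the estimate if something else fed into it. With these strains I thought at once of RPA clumps. They lie in DAPI-poor areas, increase in frequency as Red1 drops, and occur in rad50S cells that cannot resect, making summed Rfa2 an unsafe index.

To do that damage, though, the clumps must be visible to the detector. Here the spreads serve only for staging. The index comes from purified DNA and a hotspot probe, which cannot register a protein clump. Long tracts destroy restriction sites and yield the slower bands being counted. More of those bands without more breaks would support longer resection, and the analysis should proceed as written.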